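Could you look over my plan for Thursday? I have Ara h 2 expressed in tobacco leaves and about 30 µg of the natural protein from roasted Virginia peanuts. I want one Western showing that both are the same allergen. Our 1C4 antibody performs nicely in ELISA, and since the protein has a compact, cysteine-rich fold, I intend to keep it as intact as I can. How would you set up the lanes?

Make reduced samples your main comparison. Preserving the disulfides can leave the roasted-peanut protein invisible to 1C4 on a membrane, whatever your ELISA shows. Your leaf protein should react regardless, so piloting with it alone would mislead you.

Divide each preparation between SDS buffer with 75 mM final DTT and buffer with none. Give all four tubes 10 minutes at 95 °C, then run 2 µg each, leaving a gap between treatments. This behavior is documented only narrowly, so adopt whichever treatment reveals your natural doublet at roughly 16–18 kDa.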